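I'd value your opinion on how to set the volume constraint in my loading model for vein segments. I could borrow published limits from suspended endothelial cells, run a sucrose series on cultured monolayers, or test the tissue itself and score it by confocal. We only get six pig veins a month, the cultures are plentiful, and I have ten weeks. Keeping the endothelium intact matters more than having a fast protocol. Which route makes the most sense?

I'd find the limits in monolayers and confirm them in veins, since attached cells can detach or lose junctions at volumes that suspended cells survive.

1. In weeks 1 to 4, test sucrose and NaCl at matched, measured osmolalities of roughly 400 to 1500 mOsm/kg, plus diluted medium for the swelling limit. Sucrose can damage attached endothelium more than salt, though this may not hold everywhere, so compare both and choose a limit both support. Match your protocol's times and temperature, and score cell retention after isotonic return and overnight recovery.
2. In weeks 5 to 8, cut each vein into rings and test the candidate limits and one step either side by confocal. Include an untreated ring to reveal handling damage.
3. In the last fortnight, test the full loading and removal protocol, staying comfortably inside the tissue limits.

Use published values only to start the model. If cultures and veins disagree, trust the veins.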